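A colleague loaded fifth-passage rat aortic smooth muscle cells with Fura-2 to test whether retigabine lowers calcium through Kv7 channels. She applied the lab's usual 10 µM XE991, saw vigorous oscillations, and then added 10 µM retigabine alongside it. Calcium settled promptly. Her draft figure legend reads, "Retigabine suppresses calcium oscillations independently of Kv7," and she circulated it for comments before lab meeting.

The legend requires that XE991 removed nearly all Kv7 current, and this was never measured. Losing only part of the current can make cells oscillate vigorously. Cultured aortic cells can be dominated by Kv7.5, and channels containing it keep something like half their current at this dose. Retigabine can then lift them above their untreated level. By contrast, Kv7.4 loses most of its current and regains very little.

Five steps would put the claim on firmer ground, and the fourth deserves the most effort.

1. Establish which subunits dominate at this passage by quantitative PCR, since vessels and cultures vary. Confirm with immunostaining, without comparing intensities across antibodies.
2. Estimate the fraction spared as u = 1/(1 + concentration/IC50), taking about 60 µM for Kv7.5 and 1–5 µM for Kv7.1–7.4. This runs high for Kv7.5, so direct measurements take priority.
3. Multiply u by the fold increase retigabine produces at the voltage of interest. A product around one or greater predicts reversal through Kv7. Half the current needs only to double. Expect little from sensitive subunits and nothing from Kv7.1, which does not respond to retigabine.
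4. Under voltage clamp, obtain currents with vehicle (Iv), XE991 (Ix) and the combination (Ir). Recovery is (Ir − Ix)/(Iv − Ix), and one means complete rescue. Run Kv7.4 alongside. Kv7.5 expresses poorly alone, so a transfected control may require Kv7.3.
5. Repeat the imaging with a voltage recording. Look for repolarization as oscillations end, and for weaker rescue under stronger block. An effect that outlasts verified near-complete block would implicate something else, such as calcium channels.

Other groups report mixed results, which makes these local checks necessary. The current rescue is known from transfected heteromers at −20 mV and does not rule out extra actions in native cells. For now, the legend should say only that retigabine stopped oscillations in the presence of 10 µM XE991.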